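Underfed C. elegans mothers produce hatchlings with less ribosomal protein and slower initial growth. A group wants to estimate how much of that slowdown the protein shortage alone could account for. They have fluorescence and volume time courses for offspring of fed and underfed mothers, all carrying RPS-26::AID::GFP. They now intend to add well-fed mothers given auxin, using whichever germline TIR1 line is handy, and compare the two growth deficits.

Let c be background-subtracted fluorescence per area at hatching, and let g be d(ln V)/dt, with V the body volume. Against each group's same-strain control, define the shortage x = 1 − c/c₀ and the slowdown y = 1 − g/g₀.

If small shortages act proportionally, y = kx. The auxin group supplies k, so the share explained is:

F = (y_auxin / x_auxin) × (x_diet / y_diet).

This requires x_auxin to exceed zero clearly, which depends first on the driver. With *gld-1p*, it can stay near zero even at 1 mM, making F a ratio of noise. Use *sun-1p*, active in germline and early embryo, and treat L4 mothers with 250 µM IAA for 24 hours at 25°C. Confirm a 10-15% shortage, close to the dietary one, because the driver evidence is limited to one protein.

Fit g on auxin-free food about 2.5-6 hours after hatching. Recovery during L1 would shrink later estimates of k. Treat F as approximate, since this manipulation may combine reduced maternal loading with embryonic degradation.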